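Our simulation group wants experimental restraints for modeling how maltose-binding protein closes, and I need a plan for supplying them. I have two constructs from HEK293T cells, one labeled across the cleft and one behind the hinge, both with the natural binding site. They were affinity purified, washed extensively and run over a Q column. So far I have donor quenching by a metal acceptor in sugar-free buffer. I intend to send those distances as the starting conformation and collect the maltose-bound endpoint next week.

Hold the restraints until you have shown that the protein opens. MBP with a wild-type pocket can come out of these cells already closed, apparently holding an endogenous ligand that survives washing and ion exchange. The fast release of maltose does not predict the release of something else. Your starting restraints could be about 8 Å too short across the cleft and 4 Å too long behind the hinge, leaving the simulation no motion to explain.

1. Test your current samples with saturating maltose. The evidence for carryover is slim and the ligand unknown, so this check matters. If both switch fully, keep them. If both match the closed structure and neither moves, suspect prebound ligand.
2. In that case, introduce W340A into both constructs. This is the decisive change, weakening the pocket and shifting the maltose Kd from about 2 µM to 280 µM. If the modelers require the natural pocket, try bacterial expression or unfolding and refolding, and apply the same switching test.
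3. Titrate each labeled mutant and calculate occupancy = [L]/(Kd + [L]). Use about 10 mM maltose, which gives 97%. At 1 mM, occupancy is only 78%, and your endpoint would be a mixture.
4. In each state, measure Q, the ratio of donor fluorescence with acceptor to that without. Repeat with a construct lacking the acceptor site and calculate E = 1 − Q/Qcontrol.
5. Assign the buffer state as open only when maltose raises cleft efficiency and lowers hinge efficiency, saturably and by roughly the predicted amounts.
6. Convert efficiencies by averaging E = 1/[1 + (r/R₀)⁶] over a Gaussian distance distribution and solving for the mean. Direct inversion modestly compresses changes, although that cannot explain an absent response. For short linkers, assume a full width at half maximum of 8 Å and repeat over 6–9 Å.

Send the means with that sensitivity range, allow a few ångströms of uncertainty, and tell the modelers which pocket you used.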